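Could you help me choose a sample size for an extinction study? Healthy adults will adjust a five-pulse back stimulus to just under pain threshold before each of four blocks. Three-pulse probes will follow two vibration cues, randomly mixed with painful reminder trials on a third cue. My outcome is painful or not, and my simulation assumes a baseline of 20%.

Before counting people, look at where that baseline comes from. It assumes that a judgement made while in charge holds once control is gone. Being in charge probably softens pain, and surrounding painful trials may heighten it. Your probes are likely to land above threshold, so you would be powering the wrong experiment, and could mistake their continued painfulness for failed extinction.

Even after dropping from five pulses to three, a self-set current can hurt about three times in four. Four calibrations won't cure this, because ratings can climb while participants choose higher currents. Pilot the computer-run sequence and aim for about 50% painful across the two cues. If you exceed that, try two pulses, an untested fix that needs another pilot. Then simulate from your observed rates, using the within-person cue difference as the outcome.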